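A hasty reader of a blank immunoassay would say that serum lacks the protein C1r. It is plentiful, but its partners in a complex probably hide it from certain antibodies. Separating the complex may restore detection.

Likewise, vesicles missed by an antibody against a protein's precursor may be assumed to hold only the cleaved form. Yet the pattern occurs without detectable cleavage, possibly because folding or a partner conceals the site. Both readings confuse unseen with absent.

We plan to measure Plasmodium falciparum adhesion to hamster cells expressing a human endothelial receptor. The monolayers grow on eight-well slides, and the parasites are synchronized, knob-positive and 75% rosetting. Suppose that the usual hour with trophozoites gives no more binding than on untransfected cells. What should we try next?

The surface being tested already has partners, which can exclude a newcomer and depress the reading.

| Target | Detector | Suspected cover |
|---|---|---|
| C1r | Antibody | Complex partners |
| Precursor | Antibody | Fold or partner |
| Parasite adhesin | Receptor | Rosetted red cells |

We could therefore reject a real receptor. Unlike the C1r complex, however, rosettes cannot usefully be taken apart. They reform after pipetting, and purified mature infected cells aggregate.

Try making contact before they form. Add unpurified rings at 5% parasitemia and 1% hematocrit, coculture overnight, and confirm by smear that they mature. Expect weak attachment, and remove unbound cells by supporting the slide face down in warm medium for 30 minutes. Results on endothelium are mixed across laboratories, and a benefit on hamster cells is only a suspicion. Test both starting stages on transfected and untransfected cells, with identical washes.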